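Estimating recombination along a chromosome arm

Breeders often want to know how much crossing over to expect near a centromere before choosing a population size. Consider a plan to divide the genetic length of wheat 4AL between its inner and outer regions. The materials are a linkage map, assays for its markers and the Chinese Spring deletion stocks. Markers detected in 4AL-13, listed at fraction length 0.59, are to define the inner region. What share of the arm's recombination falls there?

The estimate depends chiefly on which markers count as inner. Line 4AL-13 retains sequence from near the tip, and even one such marker can stretch the apparent inner region across much of the linkage map, exaggerating its recombination.

Establish the bins first. Score the markers on the entire deletion series, with euploid, nulli-tetrasomic and arm-specific controls in the same run. Arrange the lines so that their losses nest. Published fraction lengths are only a starting point, because they misorder several distal breakpoints on this arm.

Admit a marker to the inner region only when 4AL-13 and every line broken beyond it carry the marker. Where less deleted lines lack it and no alternative order removes the conflict, suspect a retained fragment and assign a separate bin from the remaining lines. Check these placements against the linkage map, and scrutinize supposedly inner markers matching 7AS and 7DS, since distal 4AL contains a 7BS segment.

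Finally, divide the genetic distance from the centromere to the outermost accepted marker by the arm's genetic length. Base the population size on that share.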